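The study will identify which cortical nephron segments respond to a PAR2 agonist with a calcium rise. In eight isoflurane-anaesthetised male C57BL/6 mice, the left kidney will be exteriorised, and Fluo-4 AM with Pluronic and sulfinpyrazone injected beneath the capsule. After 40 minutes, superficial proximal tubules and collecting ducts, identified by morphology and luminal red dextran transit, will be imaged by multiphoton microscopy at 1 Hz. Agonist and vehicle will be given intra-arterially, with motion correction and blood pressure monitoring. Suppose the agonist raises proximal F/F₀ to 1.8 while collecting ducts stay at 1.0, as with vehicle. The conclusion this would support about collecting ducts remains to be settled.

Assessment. A flat collecting duct trace is informative only if the agonist reached those cells and a calcium rise in them would have been visible. The proximal response establishes that the agonist was active and entered the cortex. A filtered peptide might be degraded at the brush border before reaching the distal lumen, but peritubular capillaries supply both segments, so basolateral exposure should be broadly comparable. Delivery is therefore an unlikely explanation.

Timing and movement are also weak candidates. Receptor-driven calcium transients generally last several seconds or longer and should be captured at 1 Hz. Motion or a pressure change would tend to disturb neighbouring tubules together, and both are already monitored. Misidentification could confuse collecting ducts with connecting or distal tubules, but would not explain why every such profile stayed silent.

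Indicator loading is harder to dismiss. Fluo-4 AM must diffuse from beneath the capsule, enter each cell, be de-esterified and remain there. Proximal cells are abundant at the surface and rich in esterases, and may capture much of it. Sulfinpyrazone limits anion export but cannot ensure uptake elsewhere. Because Fluo-4 is dim at resting calcium, an unloaded duct can resemble a loaded, quiet one, and background divided by background gives an F/F₀ of 1.0. Vehicle would give the same value in either case, while luminal dextran demonstrates only flow. Eight mice could simply reproduce the same loading failure eight times.

As designed, the result would support a proximal calcium rise and leave collecting duct responsiveness undetermined. That reading is secure, although poor loading itself is only a risk. The study should proceed with one addition: each experiment will end with a PAR2-independent calcium stimulus, such as subcapsular ionomycin, while the same ducts are imaged at unchanged settings. Only ducts that clearly brighten will be scored, and a flat agonist trace in those will support the absence of a detectable response in superficial collecting ducts at that dose.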